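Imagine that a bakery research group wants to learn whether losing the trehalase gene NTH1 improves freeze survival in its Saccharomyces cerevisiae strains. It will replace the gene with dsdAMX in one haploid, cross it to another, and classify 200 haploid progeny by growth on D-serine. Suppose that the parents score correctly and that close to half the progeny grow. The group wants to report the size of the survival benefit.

**Question 1. Do these observations establish the genotypes?**

No. False positives can offset false negatives, and the parents do not represent all progeny. In laboratory yeast, dsdAMX calls can be less reliable than antibiotic calls, with a tenth or more wrong. Since that number derives from a single cross and locus, the group should find out what holds in its baking strains.

**Question 2. What would such errors do to the reported benefit?**

With balanced alleles and random, symmetric errors at rate e, the estimate is about 1 − 2e times the true effect. At e = 0.1, about 80% of the effect remains, and at e = 0.2, about 60% remains.

**Question 3. What should the group do before reporting?**

It should assay both alleles by PCR in the two parents and 40 varied progeny, half plate-positive and half plate-negative. Complete agreement limits the error rate to about 7.5% at 95% confidence, and more samples will lower that limit if needed. Any confirmed mismatch calls for reviewing the medium, typing all 200, and calculating the benefit from the corrected genotypes.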